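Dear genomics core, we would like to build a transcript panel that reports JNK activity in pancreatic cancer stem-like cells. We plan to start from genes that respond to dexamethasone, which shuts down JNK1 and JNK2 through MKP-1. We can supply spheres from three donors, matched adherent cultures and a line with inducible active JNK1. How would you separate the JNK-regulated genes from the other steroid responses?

Thank you for the details. The inducible line looks like the obvious filter, but it replaces only one of the kinases that your treatment silences. When members of a family have different targets, reviving one recovers its own share, while the rest look just as they would if the family had nothing to do with them.

Your filter would therefore discard genes maintained by JNK2, leaving a JNK1 panel under a broader name. There is reason to expect this, although the evidence is limited. In cells of this type, Sox2 depends mainly on JNK1 and survivin mainly on JNK2, which is probably why active JNK1 fails to protect survivin from the steroid.

We would treat unrescued genes as candidate JNK2 targets. Please send separate JNK1 and JNK2 knockdowns, each shown to spare the other isoform, plus a double knockdown to catch redundancy. Include two distinct pan-JNK inhibitors, each without steroid. Finally, send dexamethasone-treated cells with and without MKP-1 knockdown, remembering that this phosphatase also acts on ERK and p38.

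Keep a gene if both inhibitors mimic the steroid, MKP-1 loss weakens its response, and it follows either or both isoforms, even when active JNK1 does nothing for it.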